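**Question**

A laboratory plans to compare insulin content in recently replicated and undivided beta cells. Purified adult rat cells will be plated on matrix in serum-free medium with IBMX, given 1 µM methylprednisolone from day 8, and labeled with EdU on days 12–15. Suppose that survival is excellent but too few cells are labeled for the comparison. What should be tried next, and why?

**Model answer**

The stimulus is specified closely, but it follows a long interval that is assumed to have no effect. Earlier conditions can leave a lasting physiological mark that a survival test misses. Thus Pseudomonas bacteria stay alive during handling in buffered saline, yet afterward can plate poorly on rich agar with triclosan, which they usually tolerate. The reason is unknown.

Here the eight untreated days are the likely source of trouble. They would reduce the yield of labeled cells and wrongly suggest that the steroid cannot supply enough.

The next attempt should start earlier. By an unknown mechanism, these cells can lose glucocorticoid-driven proliferation by day 6 while remaining viable, and longer labeling won't rescue it. Give methylprednisolone from day 1, certainly by day 3, and replace medium and drug every three days through day 15. Early dosing does not use up the response, so the pulse of 10 µM EdU can stay on days 12–15, when it should label roughly a fifth to a third of the cells.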